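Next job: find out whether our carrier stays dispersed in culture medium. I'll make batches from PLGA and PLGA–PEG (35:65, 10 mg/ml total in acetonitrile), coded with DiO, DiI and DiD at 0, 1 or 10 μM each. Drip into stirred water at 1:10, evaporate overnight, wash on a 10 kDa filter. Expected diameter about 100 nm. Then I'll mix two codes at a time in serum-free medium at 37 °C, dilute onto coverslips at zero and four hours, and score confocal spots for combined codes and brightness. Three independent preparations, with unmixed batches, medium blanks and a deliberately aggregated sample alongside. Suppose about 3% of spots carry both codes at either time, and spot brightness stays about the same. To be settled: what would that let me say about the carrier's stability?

These lipophilic dyes are trapped with the PLGA as it precipitates, so each particle carries its batch's code. Aggregation should bring different codes into one spot, while clumps of a single code should look brighter.

Could the dye change the surface enough to misrepresent the unlabelled carrier? At roughly 1 kDa, 10 μM is about 0.01 mg/ml against 10 mg/ml polymer, so loading is around 0.1% by mass per dye and 0.3% at most. The dyes are cationic, but that little, largely embedded beneath a coat from 65% PLGA–PEG, should barely affect size or steric stabilisation.

A steady 3% with steady brightness therefore means no appreciable aggregation, provided the aggregated control scores clearly higher. That 3% is a baseline already present at mixing, plausibly from chance overlap on the coverslip, and the unmixed batches will show how much is miscalled codes. I could say that the carrier stays dispersed in serum-free medium for four hours at 37 °C at the concentration tested, across three independent preparations.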